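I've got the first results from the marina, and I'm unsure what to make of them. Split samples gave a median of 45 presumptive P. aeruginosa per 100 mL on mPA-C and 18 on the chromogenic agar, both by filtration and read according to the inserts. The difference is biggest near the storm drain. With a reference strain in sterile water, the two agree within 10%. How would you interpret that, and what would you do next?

mPA-C is probably counting some other organisms as P. aeruginosa, since runoff brings in plenty of lookalikes. The chromogenic count could also be low. If it's RAPID'P. aeruginosa, many true colonies are brown-tinged, so the insert's blue-green rule misses them. The agar may also miss stressed cells, or background growth may mask their colour. A healthy reference strain in sterile water tests none of this, so I wouldn't call either count correct yet.

I'd repeat the splits at the drain and a cleaner site, filtering 10 and 100 mL to get uncrowded plates. Pick 30 to 50 presumptive colonies per medium at random, plus about ten atypical ones from each. Purify on nonselective agar and identify by MALDI-TOF or a species-specific PCR such as ecfX. Failing that, combine oxidase, growth at 42 °C, and casein hydrolysis and pigment on milk agar.

On RAPID'P. aeruginosa, count and pick brown-tinged colonies too, tallying them separately. Also restreak your picks directly on that agar at 41.5 °C. Most lookalikes, even blue-green ones, fail while nearly all P. aeruginosa regrow, giving you a cheap routine confirmation if it matches your identifications.

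Multiply each count by its confirmed fraction, keeping the sites separate. If false positives on mPA-C are the whole story, only about 40% of its colonies will confirm. If most confirm, the chromogenic agar is undercounting. P. aeruginosa among its brown or other atypical colonies would point to too narrow a colour rule or poor colour development. Otherwise, test for injury by holding a marina isolate in filter-sterilised marina water for two days, then comparing both media against nonselective agar.

Meanwhile, report the results as presumptive, with the medium named.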